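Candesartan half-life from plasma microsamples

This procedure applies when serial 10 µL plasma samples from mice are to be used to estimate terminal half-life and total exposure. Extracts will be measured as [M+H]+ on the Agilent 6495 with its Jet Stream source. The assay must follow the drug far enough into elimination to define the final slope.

1. Begin with 1 mM ammonium fluoride (37 mg/L) in the mobile phase, replacing the customary 0.1% formic acid. Most sartans respond about tenfold more strongly this way on at least one 6495 with Jet Stream. Giving up that signal risks losing the late samples that determine half-life.
2. Spike blank plasma extract at 5–10 ng/mL and inject 2 µL three times per additive, to confirm the benefit for candesartan itself. Flush between additives, widen the acquisition window and leave the column, gradient and source unchanged.
3. Compare area and signal-to-noise on the weaker transition, since it limits confirmation. Return to formic acid only if fluoride brings no signal-to-noise improvement.
4. Establish the quantification limit in plasma with a labeled internal standard. Ten times the response need not mean a tenfold lower limit.
5. Fit log concentration against time using natural logarithms, and calculate half-life as 0.693 divided by the magnitude of the slope. Schedule at least three terminal samples at times expected to stay above your plasma limit.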